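How can a gel gain crosslinks and seem to lose them? I've been reading about silk and tissue-matrix gels, where crosslinking is followed by rising fluorescence. Adding peroxidase and peroxide makes the matrix's own glow fall, possibly through oxidation, so the curve can go negative. Subtracting the starting value doesn't help.

What I take from this is that a background can move during a measurement, and its movement gets booked to the thing being measured.

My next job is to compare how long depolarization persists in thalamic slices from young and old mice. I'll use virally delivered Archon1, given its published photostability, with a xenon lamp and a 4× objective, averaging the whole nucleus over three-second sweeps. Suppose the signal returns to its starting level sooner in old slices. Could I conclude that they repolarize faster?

I too would be treating the first reading of a mixture as a permanent zero. Any component that dims then cancels part of a real rise. Archon1's response is my crosslinking signal, and the slice's own fluorescence may be my matrix, though nobody has shown that it causes the drift. A sinking trace crosses its starting level early. If old slices sink faster, which I can't predict, I'd invent an age effect.

I can't use photostability from laser-lit single cells to vouch for lamp-lit tissue, where Archon1 recordings can lose 4 to 5% per sweep. I'll take unstimulated sweeps of equal length and illumination in every field, subtract them, and divide by resting fluorescence. Unlabeled slices of both ages should show how much background contributes. I'll compare recovery only once the correction flattens independent unstimulated sweeps in both groups.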